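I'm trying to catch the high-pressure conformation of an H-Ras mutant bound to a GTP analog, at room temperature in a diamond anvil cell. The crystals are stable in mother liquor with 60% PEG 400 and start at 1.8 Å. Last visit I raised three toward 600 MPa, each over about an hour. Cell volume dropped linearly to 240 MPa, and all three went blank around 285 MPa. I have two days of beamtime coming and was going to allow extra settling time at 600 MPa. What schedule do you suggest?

Move your long wait to about 190 MPa, and make it a whole night. Repeated failure at one pressure suggests a conformational transition. Driving straight through is thought to leave neighboring molecules in different states, because the lattice switches cooperatively only slowly. You cannot rely on settling time at 600 MPa to restore the lost order, and nobody has established that a slower crossing would work either.

1. Keep your present medium. On the first day, collect an ambient reference in it, since concentrated PEG can itself order loops.

2. Use 285 MPa as your threshold. If the batch or medium changes, sacrifice one crystal to find it again, following resolution and cell volume. A value from solution will not do, because packing shifts the equilibrium.

3. By early evening, bring a fresh crystal to 190 MPa. That is two-thirds of the threshold and comfortably inside your linear range.

4. Leave it there for 12–16 hours. Protect this part of the schedule above everything else. Carry on even if the pattern looks weaker, as it can sharpen beyond the transition.

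5. In the morning, measure the pressure again and go up to 600 MPa. Increments of 50 MPa every 5–10 minutes are sensible, though untested.

6. Collect when neither pressure nor cell dimensions are changing.

7. Graph volume against pressure and look for a break, which may even be an expansion. Compare backbone positions and B-factors on either side of it and against your reference.

The best holding pressure and the shortest useful wait are unknown, so reserve your second night for a fresh crystal held longer or at another pressure. Waiting is unlikely to help if this mutant unfolds or its new conformer cannot fit the lattice. When it does work, the usable pressure range can double or more.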